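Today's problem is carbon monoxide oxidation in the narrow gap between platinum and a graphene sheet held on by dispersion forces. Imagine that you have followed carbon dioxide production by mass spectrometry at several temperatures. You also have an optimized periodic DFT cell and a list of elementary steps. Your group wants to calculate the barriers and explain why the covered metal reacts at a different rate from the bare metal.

Calculate the pathway twice from the same starting structure. First let the graphene relax completely. Then fix every graphene atom's x and y at their starting values, leaving z free. Why? You don't know where the sheet sits during reaction, and sliding can shift a barrier by something like 0.7 eV. Freezing everything also stops the sheet lifting, which probably exaggerates repulsion. Include reactant entry through the sheet's openings in both series, and solve a separate kinetic model for each. Trust the conclusions they share, and report the rest as ranges.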